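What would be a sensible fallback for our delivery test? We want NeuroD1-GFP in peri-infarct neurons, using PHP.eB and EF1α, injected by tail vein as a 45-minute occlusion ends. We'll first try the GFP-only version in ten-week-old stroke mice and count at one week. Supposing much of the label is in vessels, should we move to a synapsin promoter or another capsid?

Either move would reject a construct on the performance of its substitute. Swapping the gene inside a vehicle can change the cells in which expression is seen, so a substitute can fail a test that the real thing passes.

That is likely here. After stroke, around half the cells labeled by GFP alone are endothelial at a week, whereas NeuroD1-GFP labels mostly neurons and only about 1% endothelium. This is unexplained and not widely replicated, but you could spend months redesigning a suitable vector.

Try the unchanged NeuroD1-GFP next, because capsid and promoter alone won't predict its distribution. Give it to stroke mice at the intended dose and time, alongside injured and healthy reporter controls. On days 3 and 7 and at your endpoint, stain for GFP, NeuroD1, NeuN, CD31 and GFAP. Count peri-infarct tissue separately, and redesign only if those counts disappoint.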